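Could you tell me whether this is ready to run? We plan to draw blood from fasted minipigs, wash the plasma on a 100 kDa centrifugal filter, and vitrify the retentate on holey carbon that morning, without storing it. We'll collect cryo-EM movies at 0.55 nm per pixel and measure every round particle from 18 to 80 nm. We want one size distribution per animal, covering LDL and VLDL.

Damage in storage is the usual fear with lipoproteins, but yours go straight onto the grid, so you can put that aside. I'm more concerned that you will count objects of very different sizes by looking through a crowded layer. A transmission image adds together everything along the beam. When many small things lie above and below each target, their combined texture swallows the smaller targets while the larger ones still stand out.

Your crowd would be the retained plasma protein, and your smaller target is LDL. I suspect that each distribution would shift upward, making the pigs seem richer in VLDL, relative to LDL, than they are.

In human plasma, a 100 kDa filter leaves enough protein to obscure LDL even after washing. A good grid shows VLDL and the odd small vesicle, but LDL is only putative. That is a qualitative finding and may not carry over exactly to pigs, so run a check first. Put equal amounts of purified LDL into buffer and into your retentate, and image both alike. If masking is at work, the added particles should be distinct in buffer and hard to pick out in the retentate.

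Don't switch to a 35 nm size exclusion column to rescue the combined distribution, because it depletes LDL along with the background. Until the check is done, label anything of 18–25 nm as putative, report VLDL separately, and pilot density ultracentrifugation for the LDL diameters.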